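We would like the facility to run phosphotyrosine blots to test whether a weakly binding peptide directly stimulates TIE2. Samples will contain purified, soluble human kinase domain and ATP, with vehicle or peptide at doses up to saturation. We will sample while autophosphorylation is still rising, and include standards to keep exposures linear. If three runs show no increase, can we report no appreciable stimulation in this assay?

Overexposed bands are the usual worry, but your standards cover that. A flat overall signal also raises the question of whether one responding fraction is hidden among others. In rubber-hand experiments, for instance, averaging a steady touch rating with a falling ownership rating can obscure the fall.

Such masking requires parts that respond differently. Confluent cells have them: a weak angiopoietin may activate only junctional TIE2, which is probably diluted in a lysate, so a negative there calls for imaging phosphorylated over total receptor at junctions.

Your tubes, however, hold one purified protein, evenly mixed and equally exposed to peptide. There are no junctions and no separate reserve of receptor, so the band represents the population you are asking about. Send the samples as planned. If the lanes match, report no stimulation of the isolated kinase within the assay's precision.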